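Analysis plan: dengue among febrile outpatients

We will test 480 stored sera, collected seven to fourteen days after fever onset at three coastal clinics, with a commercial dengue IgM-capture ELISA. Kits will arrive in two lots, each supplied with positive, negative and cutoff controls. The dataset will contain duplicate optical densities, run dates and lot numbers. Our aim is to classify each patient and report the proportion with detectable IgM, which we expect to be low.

A negative result will enter the analysis only if an independently confirmed, weakly positive dengue IgM serum reads positive in the same run. Each run will also carry a negative serum. Kit criteria alone are insufficient because some manufacturers make positive and cutoff controls from biotinylated IgM, which gives signal without functioning antigen or detection antibody. Reagent failure could then pass for the low prevalence we expect.

It is unknown how widespread such controls are. We will run ours with and without those two reagents, treating persistent signal as evidence of a bypass.

Before either lot is used on study specimens, it will be screened with 8 to 10 known sera covering negative, weak and strong results. This screen is too small to estimate sensitivity.

We will chart the weak serum's optical density and ratio to cutoff by lot, investigating values outside the mean ± 3 standard deviations of repeated good runs. Whenever it fails to read positive, we will reject the run and retest with verified reagents before calculating any proportion.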